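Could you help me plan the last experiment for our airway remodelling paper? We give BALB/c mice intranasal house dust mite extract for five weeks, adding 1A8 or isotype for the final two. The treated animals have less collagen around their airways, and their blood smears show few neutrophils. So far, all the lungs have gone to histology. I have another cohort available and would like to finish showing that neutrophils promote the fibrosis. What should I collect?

Collect fresh lung cells, above all for an eosinophil count. Dust mite produces eosinophil-rich inflammation, in which eosinophils can express Ly6G and be lost during 1A8 treatment. They can also promote remodelling, so confirming neutropenia leaves your collagen result with two possible explanations.

First, find out whether your eosinophils carry the target. Stain inflamed lungs from animals that never received 1A8, and set the Ly6G boundary with a fluorescence-minus-one control. Expression varies between models, and naive lungs may mislead you.

Second, build your gates without Ly6G. Take eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and find neutrophils among the remaining CD11b-positive cells using Ly6C and scatter. Verify both on cytospins. Requiring eosinophils to be Ly6G-negative would discard the very cells you need to follow, and the injected antibody blocks staining anyway.

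Third, obtain absolute numbers of eosinophils, neutrophils and CD4 T cells. For each, percent loss equals 100 × (1 − treated count / isotype count).

Fourth, if eosinophils decline, add an anti-CCR3 group with a separate isotype control. Reserve animals for this, since it could change your conclusion. Confirm that it leaves neutrophils intact and clears eosinophils at least as well as 1A8 does.

Finally, read the collagen results together. If 1A8 preserves eosinophils, or anti-CCR3 leaves fibrosis unchanged, your neutrophil claim has support. If both antibodies reduce fibrosis, eosinophil loss could account for both, and you should try 1A8 in eosinophil-deficient mice. If neither works on repetition, neither population appears necessary at that depth of depletion, and I would turn to CD4 T cells and IL-13.

Counts cannot tell you whether eosinophils were depleted directly or lost a recruitment signal from neutrophils. For now, write that anti-Ly6G reduced collagen deposition, implicating Ly6G-expressing cells that may include both populations.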